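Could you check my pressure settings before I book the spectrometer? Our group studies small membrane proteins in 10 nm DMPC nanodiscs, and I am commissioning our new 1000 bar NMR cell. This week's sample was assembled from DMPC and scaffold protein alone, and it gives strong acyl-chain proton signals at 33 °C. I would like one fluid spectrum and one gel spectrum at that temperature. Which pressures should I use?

The usual approach is to consult the pure lipid's phase diagram, which can fail when an embedded protein disorders neighboring lipids and delays gelation by roughly 600 bar. Your discs contain only lipid and scaffold, so the usual estimate is reasonable.

With melting near 25 °C and a slope of about 60 bar/°C, expect a midpoint around 60 × (33 − 25) = 480 bar. Record the fluid spectrum at ambient pressure and the gel spectrum near 1000 bar. On the way up, pause for 15 minutes every 100 bar and confirm the sigmoidal fall in acyl-chain intensity.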